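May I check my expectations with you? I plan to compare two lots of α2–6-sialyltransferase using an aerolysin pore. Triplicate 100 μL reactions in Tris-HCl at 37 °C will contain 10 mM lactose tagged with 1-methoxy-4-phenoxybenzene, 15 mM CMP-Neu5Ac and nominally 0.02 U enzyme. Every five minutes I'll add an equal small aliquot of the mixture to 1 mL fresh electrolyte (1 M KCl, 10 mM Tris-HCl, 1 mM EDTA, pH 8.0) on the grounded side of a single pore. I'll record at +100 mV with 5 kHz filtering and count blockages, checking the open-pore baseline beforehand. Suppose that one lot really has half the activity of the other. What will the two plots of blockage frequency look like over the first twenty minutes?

Your reactions each contain 1 μmol of acceptor and 1.5 μmol of donor. At 0.02 U, the enzyme makes nominally 20 nmol per minute, giving at most about 40% conversion in twenty minutes, against 20% for the weaker lot. That leaves at least 6 mM acceptor and 11 mM donor. Depletion and inhibition by released CMP could bend the faster curve somewhat, but are unlikely to erase a twofold difference.

Could other components swamp the count? Tagged lactose is neutral and should be captured poorly, whereas sialylation adds both charge and bulk. CMP and CMP-Neu5Ac lack the aromatic tag and should mostly pass too quickly to register at 5 kHz. A time-zero aliquot will show any background.

Pore saturation also looks unlikely. A 1 μL aliquot, for example, gives up to roughly 4 μM product. With blockages of roughly a millisecond, you would need about a hundred per second to lose even 10% of the counts. That thousandfold dilution also effectively stops the reaction.

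Expect two approximately linear rises from near zero, with the weaker lot showing about half the slope and half the background-corrected frequency at each time. The stronger lot may flatten slightly by fifteen to twenty minutes, so compare the early slopes.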